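Dear colleague,

A stimulus sized for sensitive cells can make less sensitive ones seem wholly indifferent. Consider embryonic neurons growing on stripes of a guidance protein. The standard coating repels one population and leaves another scattered evenly. With five times as much protein, the second population gathers on the stripes. It could respond all along, and a difference in dose requirement had passed for an absent ability.

That brings me to your plan.

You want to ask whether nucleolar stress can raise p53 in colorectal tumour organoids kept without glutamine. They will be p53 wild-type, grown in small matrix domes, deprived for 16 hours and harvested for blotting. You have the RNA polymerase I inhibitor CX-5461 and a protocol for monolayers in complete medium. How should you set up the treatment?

You would naturally copy the concentration, but it was chosen for cells in a different state, and an input below threshold reveals nothing about capacity. Your organoids could be that second population, and you would report a broken pathway when it merely needed more drug.

In colorectal cultures lacking glutamine, 1 µM CX-5461 can fail to lower pre-rRNA or raise p53, despite continued synthesis of uL5 and uL18, which carry the signal. About 10 µM can recover both effects. The resistance is unexplained, and organoids may need a different amount.

So begin with vehicle, 1, 3 and 10 µM for eight hours, with and without 4 mM glutamine. Blot for p53, and measure pre-rRNA by RT-qPCR of its 5′ external transcribed spacer, normalising within each medium. Include γH2AX, because the drug can also damage DNA. Then adopt the lowest dose that moves both pre-rRNA and p53 in the deprived organoids themselves.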